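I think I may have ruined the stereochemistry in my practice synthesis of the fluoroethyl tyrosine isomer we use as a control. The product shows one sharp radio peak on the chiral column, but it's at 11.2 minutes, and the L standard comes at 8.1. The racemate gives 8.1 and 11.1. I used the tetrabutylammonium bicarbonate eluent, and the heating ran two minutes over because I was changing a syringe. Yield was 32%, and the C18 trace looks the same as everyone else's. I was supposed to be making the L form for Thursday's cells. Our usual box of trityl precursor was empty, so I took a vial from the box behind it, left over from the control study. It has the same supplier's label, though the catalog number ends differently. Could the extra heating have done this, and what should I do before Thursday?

The extra heating is very unlikely to be responsible. You almost certainly used the D precursor from the control study. Racemization would give two peaks, whereas your single peak at 11.2 minutes matches the racemate's D peak, so your synthesis preserved the stereochemistry.

Check the vial's catalog number and lot against its certificate of analysis. If you have product left, co-inject it with the racemate, and the radio peak should track the second UV peak. Record the batch as D and mark the box clearly.

For Thursday, order or borrow L precursor today and use the same method, confirming the 8.1 minute peak before dosing cells. If it cannot arrive in time, ask for a portion of a routine L-FET batch, or run the D control first.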